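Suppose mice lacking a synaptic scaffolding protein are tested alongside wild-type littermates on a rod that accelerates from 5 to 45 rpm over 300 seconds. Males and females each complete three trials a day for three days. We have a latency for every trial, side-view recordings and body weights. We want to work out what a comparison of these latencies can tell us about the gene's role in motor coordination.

Each latency is produced by a sequence of events. The mouse steps in time with the rod until it can no longer keep up. It then either drops or grabs hold and is carried around, perhaps walking again before it finally falls. Keeping pace draws on coordination, while staying attached also depends on strength, tone, weight and motivation.

**1. Define the observations.** Let T be the time of the fall, or 300 seconds if there is none. Let W be the time of the first completed passive revolution, with W = T if none occurs. Let N count those revolutions. Obtaining all three requires leaving the mouse in place and the clock running after W. Mark trials with N = 0 or T = 300.

**2. Split the trial.** Set R = T − W. This remainder includes any resumed walking.

**3. Average.** Take means within each mouse, then within genotype. Writing Δ for the wild-type mean minus the mutant mean gives

ΔT = ΔW + ΔR.

This identity holds for means but generally fails for medians.

**4. See what one endpoint loses.** Stopping at the first revolution forces R to zero, so a deficit lying wholly in ΔR vanishes however many mice are tested. Recording only falls gives the sum, in which a holding deficit is indistinguishable from a stepping deficit.

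**5. Estimate the terms.** Analyze T, W, R and N by genotype and sex, with trials as repeated measures. When R is often zero, repeatedly resample whole mice within groups and recompute the differences to obtain confidence intervals. If T often reaches 300, add a steeper ramp.

**6. Locate the divergence.** Positive ΔW is consistent with impaired coordination. Positive ΔR, with ΔW near zero and lower mutant N, points toward holding ability or motivation. Walking counts as preserved only when the interval for ΔW excludes a meaningful loss.

The algebra does not identify a cause, so inspect weights and test grip before inferring weakness. Learning is judged separately, from improvement over the nine trials. Finally, if N is almost always zero, T and W coincide and either will serve.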